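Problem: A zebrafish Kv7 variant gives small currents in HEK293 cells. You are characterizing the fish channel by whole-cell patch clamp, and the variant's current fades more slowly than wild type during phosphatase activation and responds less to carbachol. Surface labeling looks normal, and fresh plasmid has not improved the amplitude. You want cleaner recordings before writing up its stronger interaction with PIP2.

Possible cause: Resting PIP2 is insufficient for this variant. Sluggish lipid exchange could blunt both depletion responses even when apparent affinity is reduced.

Remedy: Coexpress PIP5K to increase PIP2, leaving channel DNA unchanged. For variant and wild type, compute the fold increase in mean pA/pF at a fully activating voltage. A greater increase that closes the amplitude gap indicates a higher PIP2 requirement, however slow the fade. Incomplete rescue is inconclusive. Describe decay and recovery as distinct kinetic traits.

Precedent is narrow and may not extend to fish, so test excised patches with graded diC8-PIP2.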